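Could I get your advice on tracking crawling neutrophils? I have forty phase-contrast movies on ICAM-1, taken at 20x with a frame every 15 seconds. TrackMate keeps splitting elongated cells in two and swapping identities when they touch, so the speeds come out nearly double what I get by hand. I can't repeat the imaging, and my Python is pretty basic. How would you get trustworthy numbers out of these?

I'd stay in TrackMate and replace spot detection with Cellpose segmentation, which needs installing but no coding. The usual LoG detector expects round blobs, so it finds two in an elongated cell, and jumps between them probably explain most of your extra speed.

1. Check the pixel size and 15-second interval in Fiji's image properties, since a calibration mismatch could also double speeds.
2. Try Cellpose's cyto3 model on about ten varied frames, with the diameter set to the pixel equivalent of roughly 12 to 15 µm. If it struggles, correct the outlines in its graphical interface and train a custom model, including elongated and touching cells.
3. Enable the TrackMate-Cellpose update site and run that model with the LAP tracker. Start with a 10 µm linking distance and gap closing of 15 µm over two frames, with splitting and merging off. An area penalty helps discourage swaps.
4. Cut tracks at ambiguous contacts and keep clean segments lasting at least three minutes. Speed doesn't require identity to survive a collision. Record how much you exclude in each condition.
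5. Compare against 20 to 30 hand-tracked cells from several movies, using the same frames. Agreement within about 10%, without a bias between conditions, is a reasonable target.
6. Freeze the settings and process all forty with TrackMate Batcher, then skim the overlays.

If speeds remain high, look at a stationary cell. Centroid wobble of just 1 µm per frame reads as 4 µm/min. Smoothing positions over three frames reduces this, provided you treat every condition and the manual tracks alike. Summarise by movie, then use the donor or independent experiment as your replicate.

Should segmentation prove unworkable, manually tracking 15 to 20 randomly chosen cells per movie, blinded to condition, is perfectly defensible.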